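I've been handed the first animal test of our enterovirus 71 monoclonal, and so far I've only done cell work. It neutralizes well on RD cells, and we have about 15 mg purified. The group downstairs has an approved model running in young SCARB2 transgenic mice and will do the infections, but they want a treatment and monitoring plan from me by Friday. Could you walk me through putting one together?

I'd make this first study a simple test of whether a generous dose, given early, protects. Ask the group downstairs today for their mouse age and weight, day of symptom onset, proportion of controls reaching endpoint, and confirmation that their approval covers antibody dosing.

Then build the plan around these points:

- Use three groups: your antibody at 10 mg/kg a day before infection, the same dose 24 hours after, and a matched isotype control. The pretreatment arm tells you whether a treatment failure was just timing.
- Plan on 10 to 12 mice per group, enough for a large effect if most controls become ill. Randomize across litters and sexes.
- Give one intraperitoneal injection in sterile PBS at 10 mL/kg, using a 1 mg/mL solution. A 12 g mouse needs 0.12 mg, so 5 mg covers the study with overage.
- Weigh and score daily for 21 days, blinded, and check at least twice daily during peak disease. Borrow their scale, typically running from healthy through ruffled fur and limb weakness to paralysis.
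- Copy their humane endpoints exactly. These usually include 20% weight loss, paralysis preventing feeding, or labored breathing. Provide gel and floor food, and name the weekend cover.
- Make survival to humane endpoint the primary outcome, analyzed by log-rank test. If their model is rarely lethal, use clinical score. A single dose sometimes only delays neurological disease. This varies between models and may not apply to yours, so check by keeping survivors for two to three months if the approval allows.
- If numbers allow, add five mice per group for viral load in muscle, spinal cord and brainstem on their usual peak day.

Before dosing, confirm that the antibody neutralizes their actual challenge strain, is mostly monomeric, and has low endotoxin, ideally below 0.5 EU/mg. Order the isotype now, since it can hold everything up.

If mice are scarce, drop the pretreatment arm. If treatment works, next try 1, 3 and 10 mg/kg or later dosing. If it fails, check serum antibody levels before trying 30 mg/kg. For Friday, a group list, calendar and score sheet should be enough.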